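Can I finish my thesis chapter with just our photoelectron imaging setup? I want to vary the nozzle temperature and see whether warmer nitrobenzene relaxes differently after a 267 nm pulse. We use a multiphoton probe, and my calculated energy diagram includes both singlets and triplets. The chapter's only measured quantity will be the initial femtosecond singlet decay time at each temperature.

**Best answer:** Yes, you can. The trouble with this probe comes later in nitrobenzene's relaxation, where it misses a picosecond step seen in solution. If you were arguing that an absent triplet must empty instantly, I'd send you off to do broadband transient absorption at 267 nm first. But you're timing the initial singlet decay, and your probe detects those states.

Hold the pulse energies steady, check the instrument response at each nozzle setting, and fit every trace the same way. Go ahead with imaging alone.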